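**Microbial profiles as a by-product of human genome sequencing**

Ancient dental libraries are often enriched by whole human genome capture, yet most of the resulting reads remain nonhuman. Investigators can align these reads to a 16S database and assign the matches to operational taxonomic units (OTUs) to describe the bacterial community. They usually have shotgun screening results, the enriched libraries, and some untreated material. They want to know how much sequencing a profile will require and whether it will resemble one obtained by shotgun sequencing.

The central planning fact is that capture can roughly halve the fraction of apparent 16S reads assigned to OTUs in calculus. Borrowing the shotgun yield therefore overstates the usable data. The loss is easily missed because it can occur with an undiminished 16S proportion, less than 1% human DNA, and longer human fragments. Its cause has not been established.

Begin by forecasting the assigned count as N × p × r. Here N counts 16S reads in the captured library, p is the shotgun assignment rate, and r is the ratio of captured to shotgun assignment rates. Take r as 0.5 for calculus and 0.15–0.3 for dentin. A calculus library with N = 14,000 and p = 0.4 should thus supply about 2,800 assigned reads. Allow approximately double the shotgun depth for calculus, and accept that dentin may provide too little to profile.

Next, replace the default with a local measurement. These factors rest on sparse evidence from single-round RNA-bait capture and are untested for mitochondrial, SNP, or other protocols. Sequence several libraries both before and after enrichment, analyze them identically, and report the 16S proportion and assignment rate as separate quantities.

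Before purchasing additional reads, examine duplication, which capture can increase by well over an order of magnitude. Where assignment has declined, search the rejected reads for host sequence, low complexity, and chimeras.

Finally, select a rarefaction depth from the reads actually assigned and compare the paired profiles at that depth. Calculus generally keeps similar phylum proportions, so a couple of thousand assigned reads can still give a useful broad description. Lower taxonomic ranks, diversity measures, and functional profiles each require their own validation before captured and shotgun datasets are merged.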